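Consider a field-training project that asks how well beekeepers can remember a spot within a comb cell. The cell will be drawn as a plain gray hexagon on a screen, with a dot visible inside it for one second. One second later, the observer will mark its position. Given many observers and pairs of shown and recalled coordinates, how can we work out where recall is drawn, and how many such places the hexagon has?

Write one recall as y = x + b(x) + e, where x is the shown position, b is the shared bias and e is noise. This defines a probability T(y|x) of answering y.

Now show each answer to another person. The distribution of positions evolves as pₙ₊₁(y) = ∫T(y|x)pₙ(x)dx. When it stops changing, it shows where recall gathers, with no count assumed. On simple shapes, graded clusters form toward edges and vertices, outnumbering the classic attracting points, or prototypes. A fit with a preset number cannot reveal the extras.

To sample this distribution, start about 500 chains uniformly at random and run about 20 iterations, always using someone new to the chain. Confirm stability, then smooth the endpoints with a Gaussian kernel of 0.025 of image size. This is serial reproduction.

Why does it show more detail? Probably fits collapse graded regions into points and overfit noisy single answers, while chains accumulate shared bias. The choice of method holds whether or not that explanation is right. Publish the hexagon's density, and attach the smoothing and viewing time to any peak count.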